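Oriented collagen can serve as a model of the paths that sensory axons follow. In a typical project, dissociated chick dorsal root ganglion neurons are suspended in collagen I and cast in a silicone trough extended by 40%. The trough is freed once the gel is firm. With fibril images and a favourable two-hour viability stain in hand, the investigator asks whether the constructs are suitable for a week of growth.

An early stain cannot establish this. Embryonic hippocampal neurons can look viable two hours after a set gel is released from 50% stretch, yet mostly die by day 3. Whether chick sensory neurons at 40% respond similarly is unknown. Late release also buckles fibrils, so recasting is the prudent course.

The decisive change is to free the trough when short fibrils first form. Load ice-cold, neutralized 2.5 mg/ml collagen with the cells, hold it for about five minutes at room temperature, and release. Complete gelation afterwards for 30 minutes at 37 °C. The young fibrils apparently swing perpendicular to the stretch and guide later assembly. Because batches gel at different rates, confirm the hold by imaging labelled collagen.

Judge the constructs no sooner than day 3, comparing live/dead staining and metabolic activity with unstretched gels. Assess direction separately by averaging cos(2θ) through several depths, with θ measured between each fibril or neurite and the intended axis. Values near one indicate strong alignment, and zero indicates no net alignment.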